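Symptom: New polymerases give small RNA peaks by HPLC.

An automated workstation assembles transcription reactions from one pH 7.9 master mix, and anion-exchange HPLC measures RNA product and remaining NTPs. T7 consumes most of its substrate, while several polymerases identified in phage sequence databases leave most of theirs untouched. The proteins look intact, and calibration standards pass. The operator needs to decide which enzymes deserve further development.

Possible cause: The shared mix may be too alkaline for these enzymes. Certain phage polymerases work best in a narrow region near pH 6.5 and make only about a half to a sixth as much in T7 buffer. HPLC will accurately report that reduced output, so reinjecting or recalibrating cannot help.

Remedy: Add pH 6.5 to the workstation's first-pass method before rejecting any enzyme.

1. Verify each template's promoter against motifs shared upstream of several genes in the source genome.

2. Prepare mixes with 40 mM MES at pH 6.5 and HEPES at 7.5. Add MES at 6.0 and HEPES at 8.0 if deck space allows. Avoid Tris below 7, and do not settle for 7.0 as the lowest point, where most of the improvement may remain hidden.

3. Check pH at 37 °C after adding magnesium and NTPs. Include two different buffers at one pH to separate buffer identity from acidity.

4. Incubate every candidate and T7 for equal times, then quench and inject identically. Subtract the blank from each RNA peak area, and express each candidate's maximum as a fraction of T7's maximum.

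5. For anything still weak but active, cover pH 6 to 9 in increments of 0.5, going further if the maximum falls at a boundary. Adjust promoter, temperature and magnesium afterward. Try cooler reactions early for phages from cold habitats.

6. Make RNA of the required length with the finalists. Multiply purified mass by the intact fraction on denaturing electrophoresis, since one HPLC peak can include truncated products. Where double-stranded RNA is a concern, compare it with T7 at the same pH.

Limits: Acidic optima are documented for only a few of these enzymes, so let the paired reactions decide whether this explanation applies. If the eventual process has a fixed pH, compare candidates there.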